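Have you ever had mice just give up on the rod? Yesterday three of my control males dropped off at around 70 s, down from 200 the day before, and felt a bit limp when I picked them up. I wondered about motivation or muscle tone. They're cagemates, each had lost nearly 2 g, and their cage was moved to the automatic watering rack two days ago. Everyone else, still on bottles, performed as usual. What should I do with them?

They're most likely dehydrated, because their valve isn't delivering or they haven't learned to use it. Give them a bottle now and call the facility vet, since limp mice after two days with little water need to be seen today.

1. Put water gel and moistened chow on the cage floor, as thirsty mice also stop eating. Set half the cage on a low heat pad.

2. Weigh them and check for sunken eyes, hunching and skin that stays tented. Ask the vet about warmed sterile saline, typically 0.5 to 1 mL subcutaneously. A mouse that is cold, barely responsive, unable to drink or near your protocol's weight loss limit is an emergency.

3. Press the valve pin to see whether water flows, and check that the cage is fully docked. A dry valve suggests a blockage, air lock or disconnected line. If it flows, they probably haven't learned to use it. Have staff check any other cages on that rack straight away.

4. Watch them drink, recheck in a few hours, and weigh daily. Eager drinking and regaining most of the weight within a day or two would all but confirm it. If they aren't brighter within hours or gaining by tomorrow, have the vet look for illness or fight wounds. Feel the bedding too, since a leaking valve can soak and chill them.

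5. Keep them off the rod until weight and behavior have been back to baseline for a couple of days. I'd expect their performance to recover, so I wouldn't investigate motivation or muscle tone unless it doesn't.

Record the incident and flag all their runs since the move. If water was the problem, exclude those runs for that reason, and note that any retest comes with extra practice. I'd keep the whole cohort on bottles until the study ends. For future moves, leave a bottle on until they're using the valve, then weigh daily for several days after removing it.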